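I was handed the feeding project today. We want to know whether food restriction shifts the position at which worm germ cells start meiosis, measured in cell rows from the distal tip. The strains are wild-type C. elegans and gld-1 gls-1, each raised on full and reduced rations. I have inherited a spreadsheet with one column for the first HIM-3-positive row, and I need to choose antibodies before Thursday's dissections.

Filling in that column would make the double mutant appear never to start meiosis on either diet, hiding any shift. Its germ cells do enter, but HIM-3 is undetectable. I have to remember that taking away RNA regulators can remove a signal and leave the transition intact.

So I need a boundary that I can see in both strains. I will dissect about 24 hours after mid-L4 and use DAPI, anti-REC-8 and anti-phospho-SUN-1. An antibody against total SUN-1 would not help me, since premeiotic cells have that protein too.

Working from the tip, I will record the row where nucleoplasmic REC-8 falls sharply and crescents begin, provided the nuclei beyond it have phospho-SUN-1 rims. I can accept REC-8 lingering on chromosomes. A lone rimmed nucleus could be dividing, so I won't let it pull my boundary distally.

Would good HIM-3 staining in wild type rescue the old plan? No, it would only tell me that the antibody works. The failure is documented for just one allele combination, though, so I will stain a separate batch of ours for HIM-3 and compare.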